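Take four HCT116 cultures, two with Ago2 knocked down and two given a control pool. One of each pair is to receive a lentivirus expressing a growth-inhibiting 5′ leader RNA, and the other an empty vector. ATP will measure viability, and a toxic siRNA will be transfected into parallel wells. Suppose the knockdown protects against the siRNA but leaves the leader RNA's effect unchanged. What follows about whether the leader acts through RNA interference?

Define toxicity as T = 1 − (ATP with the agent ÷ ATP with its negative control), and rescue as R = T in control cells − T in knockdown cells.

An agent acting outside RNAi should give R near zero. That reading is evidence against RNAi only if an agent acting through RNAi would have given a positive R.

Using the siRNA to establish this assumes that transfected and expressed guides respond alike. In HCT116 derivatives they do not: Ago2 loss blocks seed-acting siRNA toxicity, while lentiviral shRNAs remain toxic, possibly by using the other three Argonautes. Both hypotheses about the leader thus allow R near zero.

The missing quantity is R for a seed-acting guide expressed like the leader. Because laboratories get differing results, measure it in these cultures. Transduce shL3 and a scrambled hairpin at MOI 3 into both backgrounds, select alongside the leader, and read ATP 120 hours after reseeding.

Only a clearly positive R for shL3 lets the leader's failed rescue weigh against RNAi. With the expected value, near zero, record the leader's mechanism as unresolved.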